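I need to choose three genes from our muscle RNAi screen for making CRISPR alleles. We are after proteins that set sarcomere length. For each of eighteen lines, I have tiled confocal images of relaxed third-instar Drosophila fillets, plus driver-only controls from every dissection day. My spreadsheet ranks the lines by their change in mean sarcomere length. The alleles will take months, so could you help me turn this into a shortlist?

Rebuild the ranking at matched fibre length before ordering anything. Sarcomeres lengthen as third instars grow, so your present list may reward knockdowns that merely stunt larvae. With normal sarcomeres near 8.5 µm, a 10% size mismatch could contribute 0.85 µm. That is pessimistic, because fibres also add sarcomeres, but a real hit may shift length by only 1–1.5 µm.

1. Audit the crosses. Replace groups carrying Tubby, including TM6B siblings, since the marker shortens sarcomeres by itself.
2. Return to the tiles and measure only VL3, pairing each sarcomere value with the fibre's length between attachments. Use consistently pinned fillets, as stretching raises both numbers.
3. Treat these images as a pilot and plot the pairs within each line. The size dependence has not been consistent across laboratories, so estimate your own slope. Multiply it by each line's fibre-length difference from control to approximate that line's bias.
4. Set a common window before retesting candidates. Try 400–500 µm, adjusted to the overlap. Collect similarly sized larvae, with extras to cover losses. Lines that barely overlap the control need better-matched animals, so do not extrapolate.
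5. Average qualifying fibres within each larva, record exclusions, and rank by the difference from control.
6. Verify that fibre lengths balance inside the window. Fit `sarcomere_length ~ genotype + fibre_length + batch` to larval means and test whether slopes vary among lines. Hits that disappear may reflect size alone.
7. Review hypercontracted lines separately, because matching can erase their real phenotype. Look at matched and unmatched estimates alongside body mass.
8. Assay crawling and stain myosin in the leaders. Reduced contraction can lengthen sarcomeres indirectly, and the A-band may change along with the I-band.

Favour genes whose effects survive matching without an obvious locomotor explanation. Award no extra credit for sarcomere counts, since at equal fibre length they follow automatically from spacing.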